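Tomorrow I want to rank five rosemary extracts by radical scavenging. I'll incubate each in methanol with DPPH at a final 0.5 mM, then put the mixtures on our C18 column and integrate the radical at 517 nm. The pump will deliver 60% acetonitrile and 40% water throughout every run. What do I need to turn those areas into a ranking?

Above all, I need a fresh DPPH-only control, incubated and injected just like the samples. Percent inhibition is then 100 × (1 − sample area/control area).

Could the run itself be taking my radical? That happens on C18 with unbuffered gradients that start rich in water, where DPPH turns into DPPH-H and even a 1 mM peak can disappear. But my eluent stays at 60% acetonitrile, the very condition such gradients are checked against, and contains no acetic acid. I'll keep 0.5 mM and rank the extracts at equal doses as usual.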